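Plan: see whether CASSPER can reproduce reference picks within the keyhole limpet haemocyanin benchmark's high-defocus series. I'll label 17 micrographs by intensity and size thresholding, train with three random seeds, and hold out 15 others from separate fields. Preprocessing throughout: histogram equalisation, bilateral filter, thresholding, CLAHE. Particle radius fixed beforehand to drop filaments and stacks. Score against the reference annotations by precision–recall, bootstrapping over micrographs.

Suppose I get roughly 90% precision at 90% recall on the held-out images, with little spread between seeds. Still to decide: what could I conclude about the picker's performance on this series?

I could conclude that CASSPER, trained on 17 micrographs, closely reproduces the reference picks on unseen images from this high-defocus series. It recovers about nine in ten reference particles, and about nine in ten of its picks match the reference.

The 15 test images come from separate fields, so the score does not reflect memorised particles. Preprocessing is uniform and the radius was fixed beforehand. Agreement between seeds indicates that the result does not depend on a lucky training run, while bootstrapping whole micrographs allows for particles in one image sharing ice and imaging conditions.

Would weaker contrast closer to focus undermine this? It would matter only if I were scoring low-defocus images or making a claim about them. Training, testing and the question all concern the high-defocus series, so it leaves the conclusion unchanged.

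I'll report roughly 90% precision at 90% recall against the reference annotations for this series, together with the precision–recall curves, bootstrap intervals and range across seeds.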